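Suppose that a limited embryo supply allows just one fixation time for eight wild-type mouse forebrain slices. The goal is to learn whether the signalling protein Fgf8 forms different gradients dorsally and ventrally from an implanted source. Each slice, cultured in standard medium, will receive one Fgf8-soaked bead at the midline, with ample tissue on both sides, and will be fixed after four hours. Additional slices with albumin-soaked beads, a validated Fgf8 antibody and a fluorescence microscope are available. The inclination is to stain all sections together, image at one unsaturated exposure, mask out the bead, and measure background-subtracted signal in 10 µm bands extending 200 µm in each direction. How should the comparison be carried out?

The antibody will show where Fgf8 is, but will all of that Fgf8 have come from the bead? These are wild-type slices, and embryonic forebrain makes its own, particularly around the rostral midline and septum. That production is uneven along the dorsoventral axis, and even a perfectly specific antibody detects both native and implanted protein. Subtracting one background value removes a constant while leaving any native slope. Identical spread in both directions could therefore look asymmetric, especially far from the bead, where its contribution is weakest.

What would reveal the underlying pattern? The albumin-bead slices contain native Fgf8, regional autofluorescence and the same implantation wound, without the added protein. Their profile supplies a separate baseline for every band, provided the anatomical level and bead position match.

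Could protein escaping from the tissue mislead me instead? Some will enter the medium, but both sides share that exposure, and ample tissue makes it unlikely that an edge cuts one gradient short. Staining together, avoiding saturation and masking the bead also give me little reason to expect a directional imaging bias.

Does the single fixation time matter? It prevents me from establishing steady state or separating diffusion from clearance. The question is only whether the gradients differ, though, and each slice provides both directions at the same four hours from the same bead. That pairing also controls for variation in bead loading, so one time is enough.

I would keep the proposed imaging and bands, process matched albumin-bead slices in the same batch, and subtract their mean profile band by band, dorsal from dorsal and ventral from ventral, measuring from the bead surface. I am fairly sure native Fgf8 is the main risk of a false difference. I would then compare how steeply the corrected profiles fall as eight within-slice pairs, carrying the baseline's uncertainty into the interval, and report a consistent difference as asymmetry in the bead-dependent gradient at four hours.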